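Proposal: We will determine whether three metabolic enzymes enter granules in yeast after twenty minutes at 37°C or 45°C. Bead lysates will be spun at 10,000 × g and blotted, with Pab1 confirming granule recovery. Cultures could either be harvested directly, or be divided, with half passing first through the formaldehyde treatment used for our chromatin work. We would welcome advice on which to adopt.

Review: The comparison assumes that identical handling costs every sample the same amount. Yet processing takes most from whatever is least secure, even when the procedure seems gentle. Warm, prolonged Accutase treatment, used to detach macrophages, lowers staining of their surface marker CD11b, probably by cleaving it.

Here lysis may cost the 37°C granules more than the sturdy 45°C ones, so an enzyme recruited at both temperatures could be classed as specific to severe heat.

Please divide the cultures. Pab1 can pellet after mild heat while other recruits are lost, probably because they are bound more weakly, so it cannot certify their recovery. Specify 1% formaldehyde after stress, for one hour in ice water, followed by 0.1 M glycine. Support for these conditions is limited, so treat them as a starting point. Compare each pellet-to-supernatant ratio with that of identically processed unstressed cells, and confirm that Pyk1 stays soluble.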